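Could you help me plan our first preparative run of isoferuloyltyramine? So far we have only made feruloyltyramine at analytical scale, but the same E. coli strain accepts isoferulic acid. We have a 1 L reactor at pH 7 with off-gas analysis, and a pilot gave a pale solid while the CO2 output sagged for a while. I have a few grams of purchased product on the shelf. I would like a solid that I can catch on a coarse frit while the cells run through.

A hasty plan would add your purchased powder as seed and take the lower dissolved concentration as success. With the related feruloyltyramine, seeding removes the supersaturation spike but can clog the filter, without preventing the respiration dip or raising the titer. That evidence is thin and qualitative, and each product needs its own check, but isoferuloyltyramine can filter well without seeds.

Leave the powder on the shelf. After expression, at an OD600 of 50–75, start feeding the acid at about 5 mM/h with 10% excess tyramine at 22–28 °C. Allow dissolved product to overshoot and nucleate by itself. If it behaves like feruloyltyramine, CO2 output will roughly halve and recover within hours. If it stays low and substrate accumulates, slow the feed early in the run, or harvest if it is late.

Vacuum-filter on harvest day through 16–40 µm sintered glass, since storage impairs filtration. Wash once or twice with 30–50 mL of 2% HCl and dry. Record filtration time, filtrate loss and purity by mass.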